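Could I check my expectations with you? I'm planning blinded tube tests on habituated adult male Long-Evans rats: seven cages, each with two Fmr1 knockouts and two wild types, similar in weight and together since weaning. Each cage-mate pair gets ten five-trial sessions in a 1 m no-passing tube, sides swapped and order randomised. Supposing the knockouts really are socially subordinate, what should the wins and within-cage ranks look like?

Let's draw one cage. Four rats give us six pairs, of which four are mixed-genotype. Across seven cages we have 28 mixed pairs with 50 trials each, or 1,400 informative contests. Now we ask what else might make a rat back out.

The tube prevents passing, but it also rewards bulk and grip. Could weight decide things? We would need a sizeable difference that consistently favoured one genotype, and these rats are similar in weight. A small mismatch might tip a close pair, but it is unlikely to order seven cages.

Then we have the confining walls, the smell of cleaner or previous occupants, and the handling at release. Each could bother a sensory-sensitive knockout more than a wild type. However, both rats meet the same conditions, they are habituated, and sides are swapped. An aversion strong enough to drive the result should be visible as balking or reversing with no opponent present.

Finally, repetition teaches, so winners may keep winning and losers may yield sooner. That can sharpen the margins, but these rats have had since weaning to settle their relationships, and randomised order gives neither genotype a head start. It mainly means that our evidence lies in consistency across seven cages.

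So, if the knockouts are subordinate, we expect them to win clearly fewer than half of the mixed contests, with wild types mostly ranked first and second and knockouts mostly third and fourth. Complete separation would give mean ranks of 1.5 and 3.5, against 2.5 each with no effect. Realistically we should see a smaller gap, with the occasional high-ranking knockout, and largely linear hierarchies that are reasonably stable across sessions. Same-genotype contests help fill in the ranks but stay out of the genotype win percentage.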